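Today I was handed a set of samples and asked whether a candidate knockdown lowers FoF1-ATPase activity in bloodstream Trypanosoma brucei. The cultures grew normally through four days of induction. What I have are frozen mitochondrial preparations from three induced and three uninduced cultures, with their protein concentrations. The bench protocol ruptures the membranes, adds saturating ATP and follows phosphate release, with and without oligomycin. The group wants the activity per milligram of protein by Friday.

A hasty result would count all the released phosphate as FoF1 activity, although other ATPases contribute and free F1 can keep hydrolyzing ATP. I need the oligomycin-sensitive part.

Is oligomycin the right tool, though? If I were comparing viability curves in living cells, I would worry. Spare enzyme capacity hides partial loss there, and oligomycin EC50s barely move. I would use carboxyatractyloside to restrict ATP import through the ADP/ATP carrier.

But these membranes are ruptured and ATP is saturating. The substrate reaches the enzyme without the carrier, and I am measuring catalytic capacity itself, so a reserve cannot hide a loss as it does in a growth assay. Blocking the carrier would tell me nothing.

I will follow the protocol as written. I will check that phosphate release is linear with time and protein, subtract the rate with a fully inhibitory dose of oligomycin from the rate without it, and divide by the protein amount. Then I will compare induced with uninduced preparations, treating each culture as one replicate.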